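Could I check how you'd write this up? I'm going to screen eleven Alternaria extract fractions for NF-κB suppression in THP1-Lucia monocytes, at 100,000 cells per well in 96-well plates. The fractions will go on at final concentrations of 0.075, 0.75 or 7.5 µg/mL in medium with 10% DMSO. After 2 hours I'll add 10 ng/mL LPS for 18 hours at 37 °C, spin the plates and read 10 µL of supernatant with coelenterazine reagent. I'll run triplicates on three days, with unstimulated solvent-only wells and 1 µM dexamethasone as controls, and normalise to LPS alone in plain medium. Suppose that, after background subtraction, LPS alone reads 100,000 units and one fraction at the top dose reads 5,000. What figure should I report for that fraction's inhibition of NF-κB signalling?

The arithmetic gives 95%, but could that just be dying cells? The fraction might be toxic, though I'm more worried by the solvent. Twenty hours in 10% DMSO will badly damage THP-1 cells and suppress their LPS response, and your LPS reference has none. DMSO alone could explain the whole drop. Unstimulated solvent wells won't reveal that, because they read low anyway. If 10% is only your intermediate dilution, that's different, but as a final concentration it sinks the comparison.

I wouldn't report any inhibition figure. Repeat at about 0.1–0.5% DMSO in every well, normalise to LPS plus vehicle, and measure viability alongside, counting only doses the cells tolerate.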